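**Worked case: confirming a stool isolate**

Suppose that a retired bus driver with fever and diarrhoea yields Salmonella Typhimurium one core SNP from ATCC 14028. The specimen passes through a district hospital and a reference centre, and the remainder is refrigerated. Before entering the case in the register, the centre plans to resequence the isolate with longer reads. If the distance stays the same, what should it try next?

Notice that the planned check measures similarity again, although the question concerns history. Where a standard strain has close kin at large, several histories end in the same sequence, however accurately it is read. Such kin may stay similar because they are recent escapees, though that explanation is an inference.

This patient's isolate could therefore come from a bench mix-up, a laboratory-acquired infection, or food, animals or the environment. Dismissing it as the control could remove a real illness from the register.

With 14028, the match alone cannot choose among these or exclude a case, and resequencing cannot reveal contamination that preceded it. Reculture the refrigerated stool or, preferably, have a fresh specimen tested independently. Ask both laboratories whether they use this strain, and whether it was handled alongside the specimen. Search the assembly for engineered markers or newly acquired natural plasmids and prophages, remembering that finding none settles nothing. Ask the patient about meals, animals and household laboratory contacts. Meanwhile, register him provisionally, unless independent evidence points to contamination.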